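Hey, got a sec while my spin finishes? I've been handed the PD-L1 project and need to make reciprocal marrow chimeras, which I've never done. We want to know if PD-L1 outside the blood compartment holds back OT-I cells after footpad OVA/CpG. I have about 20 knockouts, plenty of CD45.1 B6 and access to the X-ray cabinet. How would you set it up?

I'd make four groups of seven: WT into WT, WT into KO, KO into WT and KO into KO, leaving two knockouts as donors and four to immunize unirradiated alongside WT mice. WT into KO versus WT into WT is your key comparison. Use CD45.1 mice as WT, assuming your knockouts are CD45.2 B6.

- Give sex-matched, 8 to 12 week old hosts two doses of about 5 Gy, three to four hours apart. Confirm your cabinet's validated dose and filtration, and your animal protocol coverage.
- Inject 5 million marrow cells intravenously within 24 hours. One donor supplies roughly eight hosts.
- Provide wet food and antibiotics per facility practice, and monitor weights closely for three weeks.
- Bleed at eight weeks, expecting over 95% donor B and myeloid cells in the mismatched groups. Some host T cells will persist.
- Transfer about 50,000 OT-I cells, immunize one footpad next day with 10 to 20 µg each of OVA and CpG, and measure popliteal OT-I numbers and cytokines before effectors leave, around day 4 (pilot this). For day 3 division profiles, transfer 500,000 labeled cells.
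- Check that total node cellularity rises similarly in every group, using the opposite popliteal as baseline if you can't spare unimmunized mice. Irradiated knockout hosts might trap lymphocytes poorly, which would mimic poor expansion, though this may not apply to PD-L1.

Start breeding CD45.1/CD45.2 or Thy1.1 OT-I mice now, so you can distinguish them from both host and marrow.

With comparable swelling, a stronger response in KO hosts that matches intact knockouts implicates radioresistant cells, including Langerhans cells and some macrophages. Pinning it on stroma would take a conditional knockout, such as Prox1-CreERT2 for lymphatic endothelium.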